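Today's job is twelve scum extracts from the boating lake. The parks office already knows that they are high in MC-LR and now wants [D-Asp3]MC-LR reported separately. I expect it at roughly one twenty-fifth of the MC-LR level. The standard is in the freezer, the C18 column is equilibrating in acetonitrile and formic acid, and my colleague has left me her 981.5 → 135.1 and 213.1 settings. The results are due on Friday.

Running those settings unchanged could give me high numbers with perfectly acceptable retention times and ion ratios. Isomers lacking an Adda backbone methyl can accompany MC-LR, hide under my peak and supply both fragments. I will instead take concentrations from 981.5 → 539.3 and require 375.2 as qualifier, because together they reveal which methyl is absent. I must keep [Dha7]MC-LR resolved, as it gives 539.3 too. I do not know whether this lake has the Adda isomers, so I will watch for 553.3, 361.2 and 585.3 appearing together beneath the analyte.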